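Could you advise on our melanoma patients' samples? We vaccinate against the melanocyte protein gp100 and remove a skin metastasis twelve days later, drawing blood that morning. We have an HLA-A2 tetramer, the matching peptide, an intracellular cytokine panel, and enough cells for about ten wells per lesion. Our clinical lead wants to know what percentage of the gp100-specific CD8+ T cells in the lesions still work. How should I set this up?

Report tetramer and IFN-γ frequencies side by side, and judge function by how well the responders respond. Freshly primed self-reactive cells in tumors may have receptors too sparse or weak to hold tetramer, yet abundant peptide still triggers them. Dividing by the tetramer count could therefore make impaired cells look fully functional.

Split each lesion and blood sample. Stain one portion with tetramer, unstimulated. Give another 1 µg/mL peptide for five hours, adding brefeldin A after the first, and keep CD3-low and CD8-low cells in your gates. Subtract backgrounds, then divide the tetramer percentage by the IFN-γ percentage. A value below one in lesions but near one in blood suggests undercounting in the tumor.

Spend the remaining wells on tenfold peptide dilutions, normalized to each sample's top dose, and confirm a plateau. Weaker lesion responses at intermediate doses indicate reduced avidity. Also compare IFN-γ brightness, TNF-α, and CD107a among responders, remembering that patient blood may itself be partly impaired.

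The evidence is narrow and comes from mice, so let your paired samples establish the gap's direction and size.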